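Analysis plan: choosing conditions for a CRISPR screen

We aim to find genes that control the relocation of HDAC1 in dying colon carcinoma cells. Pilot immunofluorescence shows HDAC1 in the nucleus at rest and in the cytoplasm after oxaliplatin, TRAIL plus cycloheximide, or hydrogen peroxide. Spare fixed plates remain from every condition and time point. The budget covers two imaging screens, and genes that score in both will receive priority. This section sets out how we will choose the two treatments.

Before choosing, we will image HDAC1 alongside its paralog HDAC2 under all three treatments, at matched times before rupture. Each protein's background-subtracted cytoplasmic share of total intensity will be judged against untreated replicate variation. A treatment qualifies if HDAC1 moves while HDAC2 stays nuclear. Where both move, release is not specific to HDAC1, and a screen could simply recover genes that delay death. Cytoplasmic HDAC1 looks alike in either case, so one treatment's qualification will never count for another. If only one qualifies, we will drop the overlap ranking.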